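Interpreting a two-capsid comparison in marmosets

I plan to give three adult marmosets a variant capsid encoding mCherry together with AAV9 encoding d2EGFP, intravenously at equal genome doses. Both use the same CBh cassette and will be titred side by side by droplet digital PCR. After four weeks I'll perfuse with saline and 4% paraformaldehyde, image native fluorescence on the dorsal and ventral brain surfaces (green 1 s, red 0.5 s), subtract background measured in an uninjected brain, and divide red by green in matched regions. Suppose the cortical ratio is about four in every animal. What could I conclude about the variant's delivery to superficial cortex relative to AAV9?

Your ratio reflects delivery multiplied by the protein accumulated per genome and the signal detected per protein. Matching the cassettes and titres does not equalise those last two factors.

Detection already differs between channels. Brightness, illumination, filters, exposure and survival in paraformaldehyde all contribute, and red light escapes from deeper tissue than green. Together these could plausibly shift the ratio severalfold. Subtracting an uninjected brain removes autofluorescence but leaves this scaling intact.

The larger problem is that d2EGFP is deliberately destabilised. Its PEST degron gives it a half-life of roughly two hours, whereas mCherry persists for a day or more. By four weeks, abundance depends on synthesis balanced against degradation, so equal delivery could give roughly ten times more mCherry, or higher. Some d2EGFP will also be destroyed before its chromophore matures. EGFP's greater intrinsic brightness and longer exposure offset part of this, but you cannot assume they cancel it. The bias would recur in every animal, and green signal near background would make the denominator fragile.

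You could conclude that the variant transduces superficial cortex, but not that it delivers fourfold more than AAV9, or even that it is better. An equal or poorer capsid could give this result. Before dosing, replace d2EGFP with stable EGFP and calibrate the pair by packaging both reporters in AAV9, or swap reporters between capsids. If the animals are already injected, measure each vector's genomes in superficial cortex by reporter-specific droplet digital PCR, ideally supported by transcript measurements.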